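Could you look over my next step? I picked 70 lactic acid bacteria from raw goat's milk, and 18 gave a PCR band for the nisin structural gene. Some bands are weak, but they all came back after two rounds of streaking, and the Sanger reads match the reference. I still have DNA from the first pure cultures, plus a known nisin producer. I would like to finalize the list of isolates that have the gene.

Measure copies per genome before listing any. Trace template can survive repeated streaking and gives a perfectly correct sequence.

Run replicate qPCRs for the nisin gene and single-copy tuf on equal DNA inputs, including your producer, a noncarrier and an extraction blank. Calculate R = E_nisin^ΔCq_nisin / E_tuf^ΔCq_tuf, where ΔCq is producer minus isolate and E = 10^(−1/slope) from each standard curve.

As rough guides, R near 1 supports carriage, while 0.001 or less is a trace signal. For anything between, test several colonies and sequence the genome if doubt remains.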